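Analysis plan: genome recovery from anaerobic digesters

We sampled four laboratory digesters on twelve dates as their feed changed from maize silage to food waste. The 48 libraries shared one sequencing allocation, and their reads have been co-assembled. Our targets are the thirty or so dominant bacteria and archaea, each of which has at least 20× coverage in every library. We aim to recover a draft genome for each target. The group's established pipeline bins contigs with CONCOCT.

We will run the established pipeline on all 48 libraries.

The choice of binner would need revisiting if dividing the allocation had left our targets at around 1–2× per sample. CONCOCT adds pseudocounts and takes logarithms before fitting Gaussian clusters, so profiles near zero become distorted. Fewer, deeper samples or a multinomial model of raw counts would then be advisable. Our targets never fall below 20×, where pseudocounts are negligible and sampling noise is modest, so we can use every abundance contrast.

1. We will map each library separately to the co-assembly and retain contigs longer than 1 kb.
2. We will give CONCOCT the contig sequences and a table with 48 coverage columns, since pooling would erase the differences between feeds and dates.
3. We will assess completeness and contamination with single-copy genes, and examine taxonomic agreement where references exist.

Evidence on how sample number affects binning is largely simulated and differs between laboratories. Whoever runs the analysis should therefore accept each bin only after the checks in step 3.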